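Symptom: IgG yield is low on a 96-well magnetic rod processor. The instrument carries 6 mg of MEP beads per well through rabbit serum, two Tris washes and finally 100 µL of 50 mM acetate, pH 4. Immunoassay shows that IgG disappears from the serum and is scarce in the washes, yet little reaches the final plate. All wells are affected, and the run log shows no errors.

The antibody is probably still on the beads. Each well is a batch elution at 60 mg/mL, where dilute acetate can release very little. Lowering its pH to 3.5 is unlikely to cure this.

1. Refill the elution plate with 0.5 M acetate, made from 0.08 M sodium acetate and 0.42 M acetic acid and adjusted to pH 4. This is the most important change.
2. Use 300 µL per well to reach 20 mg/mL, moving to deeper wells if necessary. Expect about three quarters to come off, against about half in 100 µL.
3. Mix for ten minutes and confirm that the beads disperse completely.
4. Add a second elution plate if you can accept the dilution.

Experience varies between laboratories, so verify the fix by running 0.05–1 M acetate across one row at your normal loading. Divide eluted IgG by feed IgG less unbound and wash IgG, and program the weakest buffer that suffices. Stronger acetate brings more contaminants along, so look for albumin by SDS-PAGE and avoid judging recovery by total protein.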